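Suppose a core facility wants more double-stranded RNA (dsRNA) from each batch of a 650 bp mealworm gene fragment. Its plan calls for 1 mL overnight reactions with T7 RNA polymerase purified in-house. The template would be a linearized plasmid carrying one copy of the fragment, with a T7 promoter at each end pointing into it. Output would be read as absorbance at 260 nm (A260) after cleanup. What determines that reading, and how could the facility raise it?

Both promoters point into the same stretch of DNA. In small, two-hour HiScribe T7 High Yield reactions, that layout gives about three to seven times less dsRNA than outward-facing promoters with a target copy each, for targets of about 120–1,500 bp. If this carries over to overnight, homemade batches, the facility would forgo most of its possible yield.

Work backward from the reading. A260 counts all surviving RNA, so it measures duplex only once DNA, nucleotides and single strands are gone. Duplex needs both strands. Promoters pointing away from each other therefore need two target copies in the same orientation, one read leftward and one rightward. Inverting a copy would give the same strand twice.

1. Assemble, from left to right, three leftward-stopping terminators (T7, rrnB T1, T7), the target, a leftward T7 promoter, a 225 bp spacer, a rightward T7 promoter, the target again and three rightward-stopping terminators.
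2. Confirm that both copies survived cloning, and linearize in the backbone.
3. Run equimolar old and new templates side by side, using the facility's enzyme, volume and incubation time.
4. Treat both with TURBO DNase, at 2 U per 20 µL for 20 minutes at 37°C. Trim single-stranded tails with RNase T1 and purify identically.
5. Calculate dsRNA (µg) = A260 × 46.52 × dilution factor × volume (mL), and compare full-length bands on a native gel.

The facility manager asks, "Can I count on this, and what if it does no better?"

You can count on it in the small kit reactions, but the gain isn't established for your enzyme, volume or timing, which is why you compare first. If the new template clearly gives more full-length duplex, move production to it. If it does not, keep the original plasmid and run more batches.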